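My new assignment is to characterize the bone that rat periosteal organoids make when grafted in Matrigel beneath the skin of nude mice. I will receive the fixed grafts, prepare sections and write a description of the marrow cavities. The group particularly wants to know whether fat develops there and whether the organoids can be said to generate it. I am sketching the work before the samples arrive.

A quick look at H&E could have me announcing fatty marrow and adipogenic potential when neither is present. These grafts have adipocyte-shaped vacuoles that come up negative for perilipin and Oil Red O. I suspect leftover Matrigel, but I cannot write that as fact, and the stains could be overlooking lipid.

So my first move is to hold back some of each graft for freezing, before any solvent reaches it. I also need fatty marrow prepared in just the same way, and a perilipin antibody covering both species. Then I can run the two stains on adjacent sections.

With both positive, I have adipocytes. With lipid only, I should think of oil cysts or fat necrosis. With neither, and a sound control, I will write "non-adipocytic spaces." Perilipin only, or a dud control, sends me back to check processing and repeat.

Even true adipocytes could be the mouse's, as most cavity cells are. I will report fat where the stains support it, and credit the organoids only where RT1a also marks those cells.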